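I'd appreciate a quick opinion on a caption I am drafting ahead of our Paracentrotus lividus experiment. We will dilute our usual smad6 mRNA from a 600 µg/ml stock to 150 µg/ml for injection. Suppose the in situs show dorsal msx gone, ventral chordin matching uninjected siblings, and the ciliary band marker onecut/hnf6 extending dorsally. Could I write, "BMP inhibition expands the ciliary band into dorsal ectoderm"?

Yes. That wording becomes misleading when the injected smad6 solution exceeds about 220 µg/ml, which in P. lividus also shuts off Nodal targets and carries onecut/hnf6 throughout the ectoderm. What counts is the concentration in the needle, and your 150 µg/ml falls in the range below about 180 µg/ml that mimics BMP knockdown. Normal expression of chordin, a direct Nodal target, together with absent msx would already show the selectivity you need. Run the injections as planned and, with that pattern, use the caption as written.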